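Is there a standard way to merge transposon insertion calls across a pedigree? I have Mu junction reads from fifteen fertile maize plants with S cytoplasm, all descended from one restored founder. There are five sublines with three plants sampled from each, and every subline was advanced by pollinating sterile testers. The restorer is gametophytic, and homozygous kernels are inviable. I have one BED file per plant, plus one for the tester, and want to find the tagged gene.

Your five sublines were each advanced through pollen on sterile testers, which gave each one repeated chances to swap restorers unnoticed. Loss of function at many loci rescues CMS-S pollen, and only rescued grains fertilize. Some of your fertile plants may therefore owe nothing to the founder's mutation. Merge the files into a table of counts, because a fifteen-way intersection lets any such plant eliminate the right answer.

1. Make one row per insertion and one column per plant, grouping the columns by subline. Drop the tester's sites.

2. Begin by accepting thirteen of fifteen. Supposing an independent exception rate of 4%, a full intersection misses the gene with probability 1 − 0.96^15, or nearly half the time. In R, qbinom(0.95, 15, 0.04) calculates the number of absences to allow, which is two. That 4% is illustrative, since the rate is not well established. Replace it as your own genotypes accumulate.

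3. Also keep a site missing from all three members of one subline but present elsewhere. It scores only twelve, but a single new restorer in their ancestor would explain all three absences. Sort by the number of events needed, and hold on to close runners-up even if something scores fifteen.

4. Screen bigger families and verify apparent noncarriers by PCR. Then cross each to a CMS-S heterozygote known to have the founder's allele. A sound ear reveals a nonallelic restorer, so that absence is no strike against the insertion. An ear with around 50% dead kernels reveals an allelic one, so it is a strike. This test works only because your restorer has a seed phenotype.

5. If several candidates are linked, put pollen from a normal-cytoplasm nonrestorer on a carrier, find recombinants, and check which have roughly half their pollen filled with starch. Grow plenty, as sites many megabases apart may seldom recombine.

6. Finish with independent alleles that restore pollen and fail to complement the lethality.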